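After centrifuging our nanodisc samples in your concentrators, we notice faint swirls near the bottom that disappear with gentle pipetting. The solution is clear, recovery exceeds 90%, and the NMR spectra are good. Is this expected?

Yes, this is expected. During the spin, nanodiscs build up in a dense layer near the membrane and the bottom of the chamber. That layer has a different refractive index from the solution above it, so you see swirls until the two mix. Your clear solution, high recovery and good spectra all indicate a healthy sample.

Keep mixing gently before you measure the concentration or withdraw the sample. If you go to much higher concentrations, pause every 5 to 10 minutes to mix, keeping the tip clear of the membrane, so that the bottom layer does not become overconcentrated.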